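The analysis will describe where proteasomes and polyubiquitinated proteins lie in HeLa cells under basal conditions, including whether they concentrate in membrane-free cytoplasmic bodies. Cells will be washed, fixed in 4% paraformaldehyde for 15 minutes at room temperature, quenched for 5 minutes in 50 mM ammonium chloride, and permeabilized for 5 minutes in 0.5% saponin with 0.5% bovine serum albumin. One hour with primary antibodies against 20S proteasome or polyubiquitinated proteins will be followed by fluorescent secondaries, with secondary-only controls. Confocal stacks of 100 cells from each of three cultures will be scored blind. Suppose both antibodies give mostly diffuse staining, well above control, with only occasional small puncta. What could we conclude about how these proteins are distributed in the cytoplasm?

The images show antigen that survived preparation and was accessible to antibody. Secondary-only controls exclude secondary background, but cannot show that the original arrangement was preserved.

The main risk is loss of the bodies being sought. Formaldehyde crosslinks slowly and incompletely in 15 minutes. Dense aggregates usually survive, but a loose, soluble assembly with no membrane can disperse during fixation or wash out after permeabilization, particularly if it is rich in glycogen, which formaldehyde fixes poorly. Proteasomes and ubiquitin conjugates could occupy just such regions in glycogen-storing HeLa cells. Proteins fixed in the surrounding cytosol would remain, so even extensive loss would leave convincing diffuse staining with a few resistant puncta. Poor antibody penetration could also hide dense bodies, although this more often leaves a stained rim.

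The justified conclusion is that the retained, accessible pool is mostly diffuse under this protocol. It does not follow that cytoplasmic bodies are rare or absent in living cells, because their loss would give the same picture. Deciding requires stronger preservation, such as glutaraldehyde and osmium fixation or high-pressure freezing followed by immunogold labelling of sections, ideally alongside live imaging of an endogenously tagged proteasome subunit.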